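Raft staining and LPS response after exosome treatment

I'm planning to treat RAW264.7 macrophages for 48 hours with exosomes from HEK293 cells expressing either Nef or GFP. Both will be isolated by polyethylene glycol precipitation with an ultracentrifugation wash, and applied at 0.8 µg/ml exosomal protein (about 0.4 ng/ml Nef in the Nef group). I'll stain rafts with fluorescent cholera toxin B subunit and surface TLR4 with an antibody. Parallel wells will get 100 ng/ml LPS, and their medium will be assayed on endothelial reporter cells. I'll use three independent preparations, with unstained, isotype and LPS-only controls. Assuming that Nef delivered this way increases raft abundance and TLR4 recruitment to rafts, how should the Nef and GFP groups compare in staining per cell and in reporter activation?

Cholera toxin B binds the raft ganglioside GM1, so more rafts should give brighter staining. Recruiting TLR4 to rafts favours LPS signalling and release of cytokines such as TNF, which activate endothelium. Dying macrophages could alter both readouts, but 0.8 µg/ml is a modest exosome dose, the wash removes most polyethylene glycol, and both groups share any residue. Killing would have to be Nef-specific, which is unlikely at 0.4 ng/ml (roughly 15 pM).

Compared with the GFP group, Nef-treated cells should therefore show stronger cholera toxin staining per cell, more TLR4 colocalised with rafts and probably more surface TLR4. After LPS, their medium should activate the endothelial reporters more strongly.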